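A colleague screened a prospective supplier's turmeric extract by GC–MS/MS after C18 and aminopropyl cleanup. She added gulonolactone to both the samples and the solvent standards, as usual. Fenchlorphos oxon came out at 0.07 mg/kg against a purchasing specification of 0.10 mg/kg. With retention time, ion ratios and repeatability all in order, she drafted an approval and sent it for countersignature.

The approval should wait. Fenchlorphos oxon, like paraoxon-methyl, can lose about half its signal in herbal matrix while passing all those checks. Adding gulonolactone everywhere does not ensure equal responses, since it may interact with matrix to suppress these oxons even as it improves other pesticides.

Provisional doubling gives 0.14 mg/kg, which justifies a hold, although the factor is too thinly supported for reporting. She should compare spiked, cleaned extract against solvent standards with and without protectant, requantify by standard addition, and verify that remedy with an independent spike at 0.10 mg/kg.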